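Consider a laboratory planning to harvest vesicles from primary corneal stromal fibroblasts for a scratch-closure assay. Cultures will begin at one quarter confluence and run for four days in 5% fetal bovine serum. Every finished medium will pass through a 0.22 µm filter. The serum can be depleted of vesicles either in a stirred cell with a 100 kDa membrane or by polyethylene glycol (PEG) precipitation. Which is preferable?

Bacterial contamination from extra handling comes to mind first, but the final filtration covers both routes. The more telling feature is that the material being cleaned is itself an active ingredient. Any separation should then be judged by what survives it as well as by what it eliminates, because useful components can follow the impurity into the discarded fraction.

Here that fraction is whatever stays above the membrane, which includes close to 90% of the serum protein. Mesenchymal stem cells given the filtrate can proliferate slowly despite normal viability, and raising it to 10% does not reliably help. Corneal fibroblasts also rely on serum to divide, so a similar shortfall is plausible, though unproven. A meagre harvest and little scratch closure could then be misread as evidence that these cells make no useful vesicles.

Precipitation is the better starting point. Limited evidence indicates that it matches the membrane for particle removal, keeps about four times as much protein and maintains stem cell growth at 5%. Stir 50 mL of sterile 50% w/v PEG 6000 into 200 mL serum and incubate overnight at 4°C. Centrifuge at 1,500 × g for 30 minutes, and use the sterile-filtered supernatant at 5%. Confirm that four-day fibroblast counts approach those in the equivalent 4% untreated serum, and give the scratch assay both a PEG-only control and a preparation from cell-free medium.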